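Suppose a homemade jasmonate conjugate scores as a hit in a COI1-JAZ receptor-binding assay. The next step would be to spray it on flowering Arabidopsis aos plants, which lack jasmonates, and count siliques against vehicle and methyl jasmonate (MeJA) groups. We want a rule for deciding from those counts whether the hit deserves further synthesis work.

Start from what produces a silique. An applied compound must supply enough activity, in the right cells, while they can respond. A count of zero does not say which requirement went unmet.

Rescue by MeJA establishes only that the plants can respond. Sprayed homemade jasmonoyl-isoleucine (JA-Ile), the receptor's principal ligand, essentially fails in aos, where MeJA works reliably. A rule based on MeJA would therefore discard the hormone itself. Flower extracts cannot repair the rule, since they contain JA-Ile and its metabolites even when the plants stay sterile.

It follows that the reference must be JA-Ile, given with the hit's route, vehicle, dose and schedule. Compare its silique formation with that of separately housed MeJA plants, and count a negative against the hit only if JA-Ile rescues reproducibly.

Is this sure to produce a working assay? No. You can rely on the control to expose the problem, but there is no established way to make JA-Ile rescue. Placing JA-Ile of verified potency inside buds on a few plants and checking for siliques is merely worth trying. Until the control works, call a negative inconclusive and keep the hit on the shortlist.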